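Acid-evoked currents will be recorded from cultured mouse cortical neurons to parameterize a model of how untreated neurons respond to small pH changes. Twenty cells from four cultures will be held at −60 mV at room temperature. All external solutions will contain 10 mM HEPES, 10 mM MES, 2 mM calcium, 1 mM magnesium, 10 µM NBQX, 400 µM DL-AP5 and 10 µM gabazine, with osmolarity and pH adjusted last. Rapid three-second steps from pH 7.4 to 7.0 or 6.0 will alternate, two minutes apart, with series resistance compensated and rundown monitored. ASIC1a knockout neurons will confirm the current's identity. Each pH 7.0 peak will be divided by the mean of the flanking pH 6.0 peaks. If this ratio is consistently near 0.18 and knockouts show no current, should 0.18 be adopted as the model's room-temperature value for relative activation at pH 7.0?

A ratio of 0.18 puts pH 7.0 on the steep foot of the activation curve, while pH 6.0 is near the top. Anything that shifts proton sensitivity will therefore change the numerator much more than the denominator. With a Hill coefficient around three, a shift of only 0.1 pH unit separates 0.18 from about 0.10.

The recording itself gives me little concern. Two minutes should allow recovery from desensitization, the flanking peaks correct for gradual rundown, and compensation reduces voltage error during the larger current. Calcium and magnesium affect proton sensitivity, but both are near physiological levels. Adjusting pH last removes any acidification by the drugs.

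Can these neurons count as untreated, though? NBQX and gabazine are at ordinary concentrations of 10 µM, but DL-AP5 is at 400 µM. Its active isomer binds NMDA receptors at around a micromolar, and 50 to 100 µM of the mixture usually suffices. At 400 µM, even an unintended site with millimolar affinity could be substantially occupied. AP5 is an acidic amino acid analogue, and ASIC1a gating is sensitive to extracellular charged ligands and to the divalent ions that such compounds can bind. I cannot assume that it is inert here.

If AP5 favours opening, it will enlarge the pH 7.0 response while barely changing the nearly saturated reference, and the model will exaggerate responses to small acidifications. All twenty cells would share that bias, so consistency would not expose it. Nor would the knockouts, since a modulated ASIC1a current disappears just as completely as a normal one.

I am unsure whether AP5 shifts the curve, but a small shift would matter too much to adopt 0.18 yet. I would measure the ratio with and without AP5 in the same cells, in balanced order and at matched pH. Magnesium at −60 mV, with NBQX present and no added agonist, should keep NMDA currents small. The model should take the AP5-free value, whether or not that proves to be 0.18.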